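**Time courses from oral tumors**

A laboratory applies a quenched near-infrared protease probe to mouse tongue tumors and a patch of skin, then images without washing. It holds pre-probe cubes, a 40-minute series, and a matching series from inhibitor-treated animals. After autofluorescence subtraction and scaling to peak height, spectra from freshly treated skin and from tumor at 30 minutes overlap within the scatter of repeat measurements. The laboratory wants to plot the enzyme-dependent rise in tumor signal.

The standard analysis, with one dye spectrum and baseline subtraction, suits these data. A separate component for intact probe is useful when its residual glow differs in spectral shape from activated probe. Freshly treated skin represents the intact form, and tumor at peak represents the activated form. Here their shapes match, so there is no shift to exploit. Two nearly identical references would merely exchange weight in response to noise.

Take the tissue and stage references from the pre-probe cubes, and the dye reference from bright tumor minus its autofluorescence. Fit each cube with nonnegative weights:

I(λ,t) = d(t)·Dye(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).

Sum d over the treated region and subtract its value in the first frame after application. Divide by treated area, and by applied volume if that differed between animals. Plot the result against time, and process the inhibitor series identically. A rise that the inhibitor suppresses supports enzyme dependence.

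As with any baseline subtraction, only a constant offset is removed, so inspect the images for pooling or drainage before interpreting small changes.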